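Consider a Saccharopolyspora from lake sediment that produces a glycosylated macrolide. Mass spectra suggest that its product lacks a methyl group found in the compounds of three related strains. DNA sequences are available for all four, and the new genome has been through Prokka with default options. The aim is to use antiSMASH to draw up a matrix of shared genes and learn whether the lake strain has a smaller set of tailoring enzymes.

Most people would begin by passing the Prokka GenBank file to antiSMASH. To see why that can fail, follow a gene from DNA to matrix.

Prokka first predicts RNAs. It then obtains coding sequences from Prodigal and removes those overlapping an RNA, regardless of strand. Thus:

reported coding sequences = predicted coding sequences − those overlapping predicted RNAs

antiSMASH runs its own gene finder only on records without genes, so the subtraction carries through. An empty methyltransferase cell could therefore reflect either real loss or one spurious tRNA. The procedure follows from separating these possibilities.

1. The subtraction alters only the annotation, so return to the DNA. This is the decisive step: `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir lake lake.fna`. Prodigal now works without the overlap filter, while KnownClusterBlast identifies characterised neighbours.

2. The other strains' annotations may have undergone the same subtraction, so analyse their DNA likewise, carrying over curated names and functions.

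3. Counterparts tend to conserve protein sequence and gene order, so construct the matrix from both. Because the DNA is unchanged, coordinates and strand reconnect the Prokka tags. Note every call made by just one method.

4. Any gene caller can miss something, so test each vacancy with tblastn, which needs no annotation, and inspect the expected site. A filtered gene can leave a gap of its own size around a tRNA. An exclusion in Prokka's log, or reappearance under `--cdsrnaolap`, confirms the cause.

5. Overlap alone cannot tell which prediction is right. An unbroken frame with close, similarly placed homologues supports the protein. An internal antisense position, mismatched stems and more canonical copies elsewhere count against the tRNA.

6. These outcomes require five labels: present, present with an annotation conflict, disrupted, absent and, where the sequence ends before the site, unresolved.

This reasoning shows how the loss arises, but its frequency is unknown, and sequence alone establishes the function of neither enzyme nor tRNA. A curated annotation, or one verified as complete across these regions, remains valid input.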